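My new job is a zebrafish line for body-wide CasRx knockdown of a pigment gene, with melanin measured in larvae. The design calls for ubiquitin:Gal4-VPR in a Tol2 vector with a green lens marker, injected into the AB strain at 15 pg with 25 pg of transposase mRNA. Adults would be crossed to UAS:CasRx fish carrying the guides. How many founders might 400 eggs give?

A line like this has to make its activator everywhere, for life. If that protein carries a cost, raising the animals becomes a selection for those that make least of it. Here I'd lose the best carriers first, and any fish left would probably drive little CasRx. Months later, I might see normal pigment and blame the guides.

The size of the cost can't be read from the design, but it is known for this driver. At 15 pg with transposase, Gal4-VPR leaves essentially nothing alive by day five, so I expect no founders. Most embryos tolerate the same VPR on QF's DNA-binding domain, a difference that remains unexplained.

I need to change the construct, since more eggs won't rescue a yield near zero. Gentler KalTA4 is no dependable escape, and even ubiquitous QF-VPR gives founders with difficulty and can end up too weak for knockdown. I'll put QF-VPR under a heat-shock promoter, move CasRx under QUAS, and pilot one-hour shocks at 37°C beginning before melanin appears at about 24 hours, watching for harm from such early CasRx expression. Before keeping a line, I'll check its offspring for bright reporter expression and a real fall in the target transcript.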